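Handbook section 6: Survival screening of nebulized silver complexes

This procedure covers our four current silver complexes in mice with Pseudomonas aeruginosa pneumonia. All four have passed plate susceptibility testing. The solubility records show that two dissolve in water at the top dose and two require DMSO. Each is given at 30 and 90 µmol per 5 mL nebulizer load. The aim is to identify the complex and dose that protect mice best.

1. Use sterile water for the soluble pair. Never standardize on 10% DMSO, which can erase most of their high-dose benefit and reverse the dose response.
2. Dissolve the remaining pair in DMSO and dilute to the lowest common percentage that holds 90 µmol per load. This limits solvent exposure.
3. Include concurrent infected shams for both vehicles, since each needs its own baseline. About 1 mM phosphate buffer helps if blanks need ions to nebulize.
4. Give the soluble pair in DMSO only as additional bridging arms, because shams cannot show a solvent interacting with a drug. Cover both doses, or prioritize 90 µmol, where losses are likeliest.
5. Subtract matching sham survival from each arm to obtain its benefit. Estimate the interaction at each dose as DMSO benefit minus water benefit, with a confidence interval.
6. Compare shams and test a dose-by-vehicle survival term, remembering that small groups can miss interactions. Unless a meaningful one is excluded, rank within vehicles.

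Supporting evidence is limited, so measure the effect through these bridges and apply no fixed correction.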